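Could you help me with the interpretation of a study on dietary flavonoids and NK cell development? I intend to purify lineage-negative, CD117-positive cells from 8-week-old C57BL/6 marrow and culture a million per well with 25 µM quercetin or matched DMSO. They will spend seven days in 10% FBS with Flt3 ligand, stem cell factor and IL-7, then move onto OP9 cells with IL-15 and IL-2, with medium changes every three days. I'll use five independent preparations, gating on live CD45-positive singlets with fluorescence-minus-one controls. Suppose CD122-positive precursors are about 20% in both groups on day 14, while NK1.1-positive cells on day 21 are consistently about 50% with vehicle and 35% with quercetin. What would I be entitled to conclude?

Let's put the two stages side by side. We have equal precursor frequencies on day 14, then a fall from 50% to 35% NK1.1-positive cells, a 30% relative reduction.

Could quercetin simply be poisoning the starting cells? At 25 µM some growth inhibition is plausible, but we are measuring proportions among live CD45-positive cells, so uniform killing would not itself produce this gap. We would need damage that selectively affects the NK lineage yet leaves its precursor share untouched for two weeks. That makes early stem cell toxicity an unlikely explanation. Later effects on the division or survival of developing NK cells remain possible, and those would be ways in which quercetin reduces NK development.

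We can therefore conclude that 25 µM quercetin lowers the proportion of NK1.1-positive cells in this culture system without detectably changing CD122-positive precursor frequency, which points to an effect showing up after the precursor stage. Recording viability and absolute counts on both days would let us speak about yield as well, and help separate slower differentiation from reduced expansion or survival. We should keep the claim to these cultures, since dietary exposure gives much lower concentrations, mostly of conjugated quercetin.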